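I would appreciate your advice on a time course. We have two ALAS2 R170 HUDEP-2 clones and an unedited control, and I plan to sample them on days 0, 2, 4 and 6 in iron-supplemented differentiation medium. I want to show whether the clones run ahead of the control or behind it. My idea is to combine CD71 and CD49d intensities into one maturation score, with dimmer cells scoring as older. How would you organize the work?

Surface markers and morphology rank these cells in opposite orders. At day 6, the heme-deficient mutants are dimmer than wild type for CD71 and CD49d, yet a smaller percentage are mature on stained slides. Your score would put them ahead and conceal the conflict. Combining the markers offers no protection, because both can respond to the same defect.

I would organize it this way:

1. Differentiate the three lines together, and set aside cells for slides whenever you sample for flow.

2. Stain with May-Grünwald-Giemsa and tally the stages for each line and day. This is the main change to your plan. For caution's sake, judge chiefly by how condensed the nucleus is, as cytoplasmic color reflects hemoglobin.

3. Plot each marker's intensity over time, with the stage percentages directly underneath.

4. Whenever you describe a clone's progress, specify the measurement. Which readout is biased remains open, so keep both in view.

Drop the combined score, and build the time course around paired flow and slide data.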